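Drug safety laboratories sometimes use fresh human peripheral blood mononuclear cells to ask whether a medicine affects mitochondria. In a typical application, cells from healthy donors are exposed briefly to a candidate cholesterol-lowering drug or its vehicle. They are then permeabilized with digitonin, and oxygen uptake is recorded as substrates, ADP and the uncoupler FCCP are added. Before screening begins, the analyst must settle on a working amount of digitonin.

Most analysts would titrate digitonin with rotenone, succinate and ADP and take the maximum. These cells respond in two phases, however, and the maximum lies at an inhibitory dose. The detergent's effect would then confound the drug's.

Calibration should instead exploit the near equality of ADP-stimulated capacity (P) and uncoupled capacity (E) in healthy mononuclear cells. Incubate separate vehicle-treated suspensions for 15 minutes with pyruvate, malate and 2, 3, 4, 5 or 6 µg of digitonin per million cells. Obtain P by adding ADP, glutamate and succinate, and E by titrating FCCP, with oligomycin omitted. Correct both for oxygen uptake that persists after rotenone and antimycin A.

Adopt the dose giving high, matching rates. Below it, ADP is excluded from some cells and P is underestimated. Above it, E deteriorates first and P follows, so agreement between two low rates is unacceptable.

This guidance rests on one laboratory's experience, so verify each digitonin lot. A drug may truly limit phosphorylation, and treated samples with unusual ratios should be retested at neighboring doses without forcing equality.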